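Can adding more make an effect disappear? I've been reading about a greasy antibacterial peptide that clears bacteria around an agar well at modest doses but leaves no clear zone at large ones. Nobody knows why, and simply running out of solubility would give a plateau.

Then there is a plant extract that makes cultured intestinal cells leak when dilute, yet looks harmless when concentrated. Its damaging ingredients may be precipitating. In both cases, a water-shy material tested only at the top of its range would be called inactive.

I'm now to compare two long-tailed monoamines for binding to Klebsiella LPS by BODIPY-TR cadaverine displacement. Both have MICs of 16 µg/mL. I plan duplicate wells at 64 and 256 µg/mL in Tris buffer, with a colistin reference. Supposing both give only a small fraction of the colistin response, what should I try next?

My monoamines are the water-shy material, and fluorescence stands where the zone or the leakage did. I'd be tempted to raise the dose or blame their single charge, but I might already have passed the informative range.

With E. coli LPS, such compounds can respond strongly at a quarter of the MIC and lose signal from about twice it, probably because mixed micelles quench the released probe. For Klebsiella LPS, that is only a suspicion. Unlike a precipitate, these micelles needn't cloud the well, and they require LPS, so inspecting compound in buffer won't settle it.

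I'll titrate from 2 to 64 µg/mL in twofold steps with LPS present. If I'm right, lower doses should outshine the top one. I'll then compare the compounds at matched molar concentrations below the peak, starting from about 2, 4, 8 and 16 µg/mL.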